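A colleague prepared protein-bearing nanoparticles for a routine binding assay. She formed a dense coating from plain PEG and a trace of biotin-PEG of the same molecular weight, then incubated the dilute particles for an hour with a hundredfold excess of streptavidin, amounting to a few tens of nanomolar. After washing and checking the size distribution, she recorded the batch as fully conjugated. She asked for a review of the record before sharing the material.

The record does not yet support full conjugation, because sizing can look the same with or without a few proteins. A brush that matches the tether length conceals sparse biotin, potentially slowing association to roughly 10²–10³ M⁻¹s⁻¹. What counts is absolute concentration C and time t, through occupancy f = 1 − exp(−kCt). Her conditions could leave most particles without protein.

She should remake the batch with clearly shorter plain PEG, such as 3 kDa around a 5 kDa tether. Micromolar streptavidin is the fallback if the coating cannot change.

Before release, she should feed particles slowly into stirred protein at three concentrations spaced tenfold apart. Washed samples, including the original, should be compared at equal particle concentration for initial capture on a biotin surface. Rates need a blocked-control subtraction and must be well under the transport limit.

The remade batch's plateau defines the reference. Multiplying each relative rate by the saturated loading, at most the biotin count, estimates the mean m, and exp(−m) estimates the empty share. This assumes linear capture, and evidence across coatings is sparse, so her own titration should decide.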